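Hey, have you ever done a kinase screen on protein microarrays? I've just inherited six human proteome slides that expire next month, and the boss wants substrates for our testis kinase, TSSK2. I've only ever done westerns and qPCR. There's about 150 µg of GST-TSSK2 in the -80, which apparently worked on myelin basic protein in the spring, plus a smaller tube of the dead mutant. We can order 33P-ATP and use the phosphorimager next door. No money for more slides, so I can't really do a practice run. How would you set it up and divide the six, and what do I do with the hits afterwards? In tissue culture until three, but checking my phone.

I'd use three slides for active TSSK2, two for the dead mutant and one for ATP without kinase, which reveals spots that autophosphorylate or bind ATP.

First, retest both preps on myelin basic protein, and rehearse the handling on plain glass. You'll need radiation training, so ask next door now. Then run one active and one dead slide, saving four until you've seen the results.

Follow the slide manual where it differs, but typically you block in 1% BSA for two hours at 4 °C. Add about 120 µl of 50 nM kinase in buffer containing 10 mM MgCl2, 1 mM DTT and roughly 10 µCi gamma-33P-ATP. Coverslip and incubate in a humid box for an hour at 30 °C, never letting it dry. Wash three times in 0.5% SDS, then in water, spin dry and expose overnight. Check that the imager scans at 50 µm or finer. If signals are weak, expose longer before raising the kinase.

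Keep hits whose duplicate spots are about three standard deviations above background on at least two active slides, and clearly above controls. Favour proteins expressed in spermatids or sperm, and retest five to ten in solution with active and dead kinase. Include TSSK2 with the GST cleaved off and removed (or a His-tagged version) at the same molar concentration, with myelin basic protein alongside. A GST fusion may label proteins that the kinase alone doesn't, which the dead mutant won't reveal. Set aside hits that vanish without GST while myelin basic protein labelling holds up. Map the survivors' sites by mass spec, then confirm with alanine mutants in cotransfected cells, where your westerns will come in handy.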